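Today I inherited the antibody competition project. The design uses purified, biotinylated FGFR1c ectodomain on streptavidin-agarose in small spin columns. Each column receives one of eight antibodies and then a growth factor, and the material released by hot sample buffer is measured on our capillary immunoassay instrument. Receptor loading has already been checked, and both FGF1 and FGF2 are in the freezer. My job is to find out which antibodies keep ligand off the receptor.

The instrument cannot tell me where in the column the ligand was sitting. That matters because the packing is still streptavidin-agarose, which can bind FGF1 strongly by itself. If the packing held as much as the receptor did, a perfect blocker would appear to block only halfway. I would have guessed that the less basic FGF1 was the cleaner option, but charge won't settle this. I'm starting with FGF2.

I'll load 5 µg per column and leave it for an hour at 4°C. The washes will be buffer with 0.3% Nonidet P-40 first and PBS second. A column with the same bed volume and no receptor will get identical ligand and handling.

Those conditions come from lysate work and rest on little evidence, so my first run will just compare that blank with a receptor column lacking antibody. If the blank isn't much lower, I'll change the bed volume or number of washes. Once it is, I can subtract it from each reading and express the remainder relative to the corrected no-antibody value, keeping receptor loading equal.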